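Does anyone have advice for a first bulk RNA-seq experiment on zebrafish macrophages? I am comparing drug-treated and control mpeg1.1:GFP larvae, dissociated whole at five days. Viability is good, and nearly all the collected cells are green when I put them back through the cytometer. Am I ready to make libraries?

Add a second macrophage reporter, such as red *mfap4*, and validate the double-positive cells first. At five days, your green cells include metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They express *mpeg1.1* themselves, so neither reanalysis nor autofluorescence gating exposes them, and a drug that shifts their numbers can mimic regulation. The extra reporter may also be shared, especially by dendritic-like cells. Confirm by qPCR that *epcam*, *flt3*, *eomesa* and *mpx* decline against GFP-only and total green fractions. Otherwise, call your libraries mpeg1.1-positive cells.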